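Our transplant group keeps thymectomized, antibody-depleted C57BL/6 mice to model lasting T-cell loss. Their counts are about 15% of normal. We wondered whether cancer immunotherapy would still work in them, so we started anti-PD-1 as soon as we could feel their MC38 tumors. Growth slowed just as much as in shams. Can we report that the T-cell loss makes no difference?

**Best answer:** Not yet. A few T cells can suffice against tiny MC38 tumors, hiding the deficit. Pilot anti-PD-1 against isotype in both hosts at several starting sizes, including 100–200 mm³, since laboratories disagree on whether larger tumors respond. If a size separates the hosts, use it. If advanced tumors resist even in shams, give every arm 12 Gy locally plus 4 mg/kg intraperitoneal cisplatin two days before starting antibody. Shams may then benefit while depleted mice do not. Evidence for this is thin, so pilot that regimen too.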